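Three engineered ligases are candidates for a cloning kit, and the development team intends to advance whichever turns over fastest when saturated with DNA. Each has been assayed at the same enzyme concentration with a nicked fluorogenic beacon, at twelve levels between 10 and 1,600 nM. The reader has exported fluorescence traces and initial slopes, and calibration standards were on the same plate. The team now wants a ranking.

Rank the enzymes using lag-free data around 10–225 nM, even if that reaches only twice Km. Fluorescence slope equals c × v, where c is signal gained per unit sealed, only while brightening keeps pace with ligation. Concentrated beacon can respond late, making slope/c smaller than v. Since high concentrations anchor Vmax in v = Vmax[S]/(Km + [S]), including them should depress turnover estimates and could reorder candidates. The ceiling, tentatively 300 nM, needs checking against your traces. Use gel rates with quencher-free substrate to settle close rankings and verify downturns before modelling inhibition.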